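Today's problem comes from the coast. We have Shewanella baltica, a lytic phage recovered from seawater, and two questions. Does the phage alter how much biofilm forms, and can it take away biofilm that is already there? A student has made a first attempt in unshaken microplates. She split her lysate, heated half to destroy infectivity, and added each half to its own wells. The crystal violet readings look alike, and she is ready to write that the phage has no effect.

Two matching readings could mean that neither addition did anything, or that both increased biofilm. Heated lysate can stimulate attachment, and when you divide by a raised number, gains fade and losses grow. What she needs most is a reference group given the same volume of plain medium, with heated lysate counted as a treatment.

So let us rebuild her plate. Put 200 µL of culture, at an OD600 of 0.15, in each well. Group P gets 10 µL of live stock, around a million PFU. Group H gets 10 µL of heated stock at the same dilution. Group U gets 10 µL of medium. You need all three for every strain and addition time.

For her first question, make additions to separate wells at zero, three, and six hours, and stain at twenty-four. For her second, grow the film for a day, treat it, and stain sets of wells at intervals through the next day. Measure OD600 before any staining.

Now work within each independent experiment, with blanks subtracted from your means. The live effect is 100 × (P − U) / U. The heated effect is 100 × (H − U) / U. Show both. Then look at H/U, which tells you by what factor her original baseline would divide the fold change. Please measure this yourselves, because the supporting evidence is slim and other laboratories do not all agree. If it is about one, either baseline serves.

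Her original comparison still asks whether heating matters, although it cannot cleanly single out infection. Our new one measures everything in the lysate, and separating particles from debris takes purified phage or phage-free lysate.

And if live phage darkens the stain, it may still be killing cells. See whether OD600 fell, then look under the microscope for dead cells and extracellular DNA, which may help survivors stick.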